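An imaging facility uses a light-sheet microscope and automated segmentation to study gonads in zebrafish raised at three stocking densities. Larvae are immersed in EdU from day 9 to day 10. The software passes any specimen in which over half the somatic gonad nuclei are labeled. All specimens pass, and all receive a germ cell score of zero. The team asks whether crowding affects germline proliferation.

The quality check uses only somatic nuclei.

**Why does that matter?** Multiplying larval germ cells can remain EdU-negative beside labeled soma, whichever microscope records them.

**What should be measured instead?** Stain for Vasa and tyramide-amplified phospho-histone H3, which requires no uptake. Compare the percentage of germ cells with nucleus-wide signal across stage-matched groups. Around half may normally qualify on day 10.

**How can the zeros be checked?** Labs report differing outcomes, so count germ cells in your own larvae every two days. Growth without labeling reveals a failed assay.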